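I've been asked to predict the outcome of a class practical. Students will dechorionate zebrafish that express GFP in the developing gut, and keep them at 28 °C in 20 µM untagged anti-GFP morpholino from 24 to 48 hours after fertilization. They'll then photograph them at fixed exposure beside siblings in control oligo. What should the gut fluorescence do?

The chorion would be anyone's first worry, but it's being removed.

This looks like a case where a normally excluded molecule gets in because the cells drink it. That requires actively engulfing cells, and a path for the liquid to reach them. Six-day larvae have both: they swallow the bath, and their mid-intestinal enterocytes take up enough morpholino to dim GFP partially over two days.

These embryos will be finished at 48 hours, though. The mouth doesn't open until around day three, and the gut isn't yet absorbing anything from outside. With that route absent, the ordinary expectation holds that plain morpholino in the water won't reach the gut cells. I'll write "no difference from controls" on the answer sheet and leave the practical as it is.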